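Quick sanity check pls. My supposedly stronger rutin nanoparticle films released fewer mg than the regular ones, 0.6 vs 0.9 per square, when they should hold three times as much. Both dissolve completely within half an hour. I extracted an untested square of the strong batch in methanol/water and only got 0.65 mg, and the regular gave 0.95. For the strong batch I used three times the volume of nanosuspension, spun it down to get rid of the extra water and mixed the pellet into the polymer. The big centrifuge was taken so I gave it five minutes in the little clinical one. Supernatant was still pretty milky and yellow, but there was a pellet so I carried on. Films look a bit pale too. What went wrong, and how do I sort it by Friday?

Most of your rutin almost certainly went out with the supernatant. Five minutes in a clinical centrifuge only brings down the largest particles, and the milky yellow liquid was the rest. You expected about 2.85 mg per square and got 0.65, so you kept roughly 23%. Release is fine, as both batches gave up over 90% of what they contained.

For Friday, I'd skip the spin:

1. Use the triple volume of nanosuspension in place of the water in your polymer solution, adding dry polymer and plasticiser directly to it. If you saved the supernatant, assay it and check its particle size, as it may be usable.
2. Keep the polymer mass and casting area the same. If the mix is too runny, cast it in a rimmed dish on a level surface and dry at 35 to 40 °C with airflow. Cast by Wednesday to allow for slower drying.
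3. If the volume won't fit, concentrate the suspension first in a centrifugal ultrafilter (100 kDa is a reasonable start), mixing between spins, or by gentle rotary evaporation below 40 °C.
4. If you must pellet it, book the big centrifuge and trial 1 mL at about 15,000 to 20,000 g for 30 minutes. The supernatant should lose its milkiness, though dissolved rutin may leave it yellow. Redisperse in a little stabiliser solution with brief sonication and check the size, because hard pellets can aggregate.
5. Before casting, assay a weighed aliquot of the mix in methanol/water and confirm it will give about 2.85 mg per square. Keep every supernatant until that result is in.

Once the films are dry, extract three squares from different positions and run release on three more, making sure the medium can comfortably dissolve the higher dose. If time runs out, three regular squares will supply the right dose, though they won't tell you how a highly loaded film behaves.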